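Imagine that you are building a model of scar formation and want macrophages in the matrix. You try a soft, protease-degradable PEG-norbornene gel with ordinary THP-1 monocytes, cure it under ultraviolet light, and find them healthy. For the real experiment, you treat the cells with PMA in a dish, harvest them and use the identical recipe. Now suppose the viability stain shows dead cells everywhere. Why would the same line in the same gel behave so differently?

A viability result belongs to the cell state in which you measured it. THP-1 macrophages made on plastic can survive encapsulation poorly in a gel like this. Put the same line in as monocytes and differentiate it there, and it stays highly viable for a week and acquires macrophage markers.

We don't know the reason. Perhaps macrophages are more sensitive to the radicals formed during curing, or perhaps pulling them off the dish injures them. Nor can I tell you how many you would lose. Laboratories do not all get the same result, so you should test it at your own bench.

Cast about three gels in each order, and measure viability before casting and on days 1 and 3. Put some harvested macrophages back on plastic. If they die there too, work on the harvest or PMA treatment. If both orders fail, look at the gel and cure.

Here is how you reverse the order. Suspend monocytes at 5 million/mL in eight-arm PEG carrying 7 mM norbornene groups, with 5 mM degradable linker thiols, 2 mM laminin-derived adhesion peptide and 2 mM LAP. Cure for 2 minutes at 365 nm and 10 mW/cm². Give each gel 500 µL of RPMI culture medium with 200 nM PMA for 72 hours, leaving PMA out of some controls. Wash twice before any stimulus, and stain for live and dead cells on days 1, 3 and 7.

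You must also show that you made macrophages, so cast spares. Digest four in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes, and spin at 150 × g for 5 minutes. Compare CD11b and CD68 by flow cytometry with untreated controls and dish-grown macrophages.

Nothing in your scar model requires the cells to be macrophages on casting day. Embed them as monocytes and differentiate them in place.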